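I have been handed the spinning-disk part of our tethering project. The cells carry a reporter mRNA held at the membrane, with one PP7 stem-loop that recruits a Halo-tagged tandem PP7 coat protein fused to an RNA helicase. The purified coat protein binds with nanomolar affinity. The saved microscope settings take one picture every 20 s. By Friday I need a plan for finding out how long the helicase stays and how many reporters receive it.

First I must shorten the frame interval to about 0.3 s, with sparse labelling. Despite its affinity, the coat protein can leave a loop within seconds in cells, and others then take its place. Pictures 20 s apart would splice separate visitors into one long stay. The expected mean, about 3.6 s, rests on one construct, so I will remeasure ours. Losing the spot while the RNA remains should mean dissociation, provided laser power barely affects dwell and a weaker loop shortens it. Separately, in densely labelled five-minute movies at 2 s intervals, I will count reporters with any visit of at least 8 s.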